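Alpha-1-antitrypsin has a single cysteine, whose thiol may be free or capped depending on purification. That probably explains why only some commercial preparations make blood cells release something that damps inflammation, even with protein concentration and buffer matched. I take from this that a protein's manufacturing history can survive tidying up and masquerade as its biology.

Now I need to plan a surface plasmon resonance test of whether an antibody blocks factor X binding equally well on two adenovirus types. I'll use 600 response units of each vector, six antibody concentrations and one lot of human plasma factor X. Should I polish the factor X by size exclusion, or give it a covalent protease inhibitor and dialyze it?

Again I have a purified protein whose history could matter more than its apparent purity. Here the legacy is a trace of active factor Xa. It is a separate contaminant, unlike the thiol, so a column sounds attractive. But Xa is too close to factor X in size to separate well, and I would merely have matched the buffer again. Any distortion, in whichever direction, could then look like unequal blocking by my antibody.

Xa interferes on some adenovirus types while leaving others alone, so using one lot doesn't protect me. I'll take the second route for both vectors, with 125 µM GGACK for 30 minutes on ice. This blocks the Xa active site, while capsid binding uses the separate Gla domain. Then I'll dialyze at 4°C into calcium-containing buffer and remeasure the concentration before adding antibody.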